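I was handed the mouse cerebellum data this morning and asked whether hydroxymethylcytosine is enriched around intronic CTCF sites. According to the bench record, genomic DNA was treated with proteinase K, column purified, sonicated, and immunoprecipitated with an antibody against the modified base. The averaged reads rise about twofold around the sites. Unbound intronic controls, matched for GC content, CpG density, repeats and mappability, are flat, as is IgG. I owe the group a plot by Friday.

Could these sites simply be yielding more DNA? That happens when chromatin is sheared with its proteins attached, because accessible regions can be recovered preferentially, and it would call for profiling input at both sets of sites. Here, though, the proteins were removed before sonication. No chromatin structure remained to favor CTCF sites, and the controls already cover sequence composition.

I'll make the usual comparison of bound sites with their controls, check that replicates agree, and add confidence intervals. I'll describe the result as roughly twofold enrichment of hydroxymethylcytosine immunoprecipitation signal.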